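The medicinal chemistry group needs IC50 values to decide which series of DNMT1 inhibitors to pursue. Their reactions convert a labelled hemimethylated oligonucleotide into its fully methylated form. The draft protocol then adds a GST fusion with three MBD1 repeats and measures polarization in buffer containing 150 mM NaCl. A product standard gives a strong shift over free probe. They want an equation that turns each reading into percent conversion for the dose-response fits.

Normalizing between free and bound probe assumes that only product binds, but here substrate binds about equally, probably electrostatically.

With excess reader P, each probe's occupancy is f = P/(P + K). Conversion x therefore raises polarization by approximately x × span × (fproduct − fsubstrate). Equal affinities erase x, and any IC50 with it.

Separate the affinities by detecting at 400 mM NaCl with 1.5 µM reader, after an NaCl-free reaction. Then x = (sample − substrate)/(product − substrate), using readings from matched standards. Experience differs between labs, so verify separation and linearity with known mixtures.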